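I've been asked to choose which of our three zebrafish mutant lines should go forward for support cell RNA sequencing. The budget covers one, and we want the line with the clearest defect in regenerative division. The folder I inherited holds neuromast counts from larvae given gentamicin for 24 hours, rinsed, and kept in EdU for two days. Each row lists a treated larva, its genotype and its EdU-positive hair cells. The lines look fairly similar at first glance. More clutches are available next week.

A hair cell carries EdU only if its precursor was replicating DNA while EdU was available. Proliferation peaks around 12 to 21 hours after acute injury, so much of the replication I care about probably happened before these larvae saw any label. My spreadsheet could mostly reflect ordinary growth, in which case ranking it might send the wrong line for sequencing.

I need a new run with the label present during the damage.

1. At 4 days post fertilization, I'll give each line and its wild-type siblings 200 µM gentamicin together with 500 µM EdU for 24 hours. Controls of each genotype get only EdU.
2. At washout I'll fix some from every group. That gives me survivors and undamaged organ sizes, which matter because neuromasts tend to grow back to their original size.
3. The others go into plain medium. I'll fix a subset at 24 hours and the main set at 48, staining for EdU, otoferlin and nuclei, plus cleaved caspase-3.
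4. I'll count EdU-positive hair cells through confocal stacks of the same neuromasts and average within each larva. A few per neuromast would be normal in controls.
5. For an independent measure of regrowth, I'll subtract each group's washout mean from its final hair cell counts.

Before ranking anything, I need treated wild types to show more labeling than untreated ones. If they regrow without it, the window is still my first suspect. Once that check passes, my best candidate is a line whose deficit is already there after one day. A gap that widens later, especially with caspase staining, could mean that new cells are dying.

The evidence that late labeling fails is only qualitative, and division may well continue after washout. I can check by giving spare treated and untreated wild types the old schedule alongside. The sequencing order can wait.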